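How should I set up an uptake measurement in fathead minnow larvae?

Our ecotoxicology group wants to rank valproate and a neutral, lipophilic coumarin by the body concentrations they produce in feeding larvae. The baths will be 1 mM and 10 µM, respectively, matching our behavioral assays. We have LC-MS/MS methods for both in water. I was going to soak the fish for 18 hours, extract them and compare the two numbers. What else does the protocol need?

It mainly needs earlier samples, because the ranking may depend on when you look. Treating the longest soak as the greatest exposure assumes that uptake and elimination rate constants never change. Feeding larvae have active livers and kidneys, and body levels can fall in an unchanging bath.

In week-old zebrafish, a reasonable expectation for valproate is a few percent of a millimolar bath at one hour and about a third as much by morning. A lipophilic compound may reach a much larger fraction and decline less. Support is thin and varies among laboratories, so pilot both compounds in your minnows as follows.

1. Collect at 5 minutes, 30 minutes, 1 hour, 3 hours, 8 hours and 18 hours. Use at least six larvae per pool, and repeat on three days.

2. Wash each pool for 15 seconds in 1% bovine serum albumin, then blot and weigh it. Include larvae that were dipped and immediately washed, because carryover of 1% of body volume can match the valproate signal.

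3. Prepare standards in larval matrix. Cover tissue levels from 0.1% to 10% of the bath for valproate, and extend past 100% for the coumarin. Extract concentration equals tissue concentration × pooled mass / extract volume. Your final extract could be as weak as your first.

4. Convert with µM = (ng/g) / molecular weight, taking density as 1 g/mL.

5. Plot both time courses and compare the compounds at each time. Use a plateau model only where the points level off.

6. If a curve falls, assay the final bath, measure its pH, score larval health and search for metabolites. Toxicity or a changed bath could contribute, so a decline alone does not prove metabolism.

7. Record behavior at the sampling times. Effects can outlast high body levels, and whole-body values do not establish what reached the brain.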